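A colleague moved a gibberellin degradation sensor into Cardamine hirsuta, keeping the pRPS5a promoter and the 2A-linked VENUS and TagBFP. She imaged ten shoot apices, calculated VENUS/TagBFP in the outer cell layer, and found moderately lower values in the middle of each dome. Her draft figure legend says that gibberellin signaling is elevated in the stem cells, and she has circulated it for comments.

First image a matched nondegradable line under identical conditions. In Arabidopsis inflorescence meristems, this reporter's ratio drops centrally even without a degron, so it can exaggerate stem-cell signaling. Whether Cardamine behaves likewise must be measured. Map the control's ratios, then calculate center/periphery for every plant in both lines. Divide the sensor mean by the control mean, and bootstrap the plants for an interval. The legend is justified only if that quotient falls convincingly below one. Meanwhile, it should describe the dip and leave the explanation open.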